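# Tethering a deubiquitinase to a degradation reporter

A catalytically dead deubiquitinase (DUB) tethered to a GFP degradation reporter by a high-affinity nanobody can stabilize it almost as well as the active enzyme. A nanobody-only control can underestimate this background, and potent inhibitors can look nearly inactive against the active fusion. In any recruitment assay, exceeding the binder-only control does not prove catalysis, because that control also lacks the enzyme's bulk and binding surfaces.

The artifact depends on tight binding. The fusion may shield the reporter or its ubiquitin chains, although tight tethering might also let residual catalysis sustain the signal under inhibitor. A suitably weakened tether can help in either case.

## Where this applies

The artifact occurs with truncated USP7 tethered by vhhGFP4 to Ub-R-EGFP in 293T cells. The weakened tether below gives a catalysis-dependent, inhibitor-sensitive signal with both USP7 and the USP28 catalytic domain. Another binder or reporter may have no artifact, or no affinity that separates recruitment from protection.

## Procedure

1. With vhhGFP4, use the R35Q variant in a nanobody-mCherry-DUB fusion. It cuts nanobody-only stabilization about 50-fold and restores the inhibitor response, at the cost of about half the active USP7 fusion's stabilizing activity. E103Q also restores the response, at slightly greater cost. Do not combine them, since that abolishes the benefit of tethering. For a new DUB, build R35Q alongside wild type.
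2. Transfect active-DUB, dead-DUB and no-DUB versions, plus mCherry alone. Treat duplicate wells with a validated cell-active inhibitor if available. For USP7, use 10 μM FT671 for at least 16 hours.
3. Compare GFP at matched expression 24 hours after transfection. One workable method is to bin cells logarithmically by mCherry, fit a four-parameter curve, and compare the mCherry levels needed to cross a GFP threshold set from untransfected cells.
4. If the dead fusion approaches the active one with another binder, try several single interface mutations and retest, since some may barely help. If a weakened active fusion resembles untethered enzyme, try a milder mutation. If the dead fusion is dark but the inhibitor fails, check compound exposure and try lowering expression.

## Choosing a tether

Skip tethering when the free enzyme gives a good signal and its dead mutant gives none. Keep a tight tether when its dead fusion stays near baseline and an inhibitor fully suppresses the active signal at working expression levels. Otherwise, use R35Q with vhhGFP4, or find and verify a weaker variant of your own binder before screening compounds.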